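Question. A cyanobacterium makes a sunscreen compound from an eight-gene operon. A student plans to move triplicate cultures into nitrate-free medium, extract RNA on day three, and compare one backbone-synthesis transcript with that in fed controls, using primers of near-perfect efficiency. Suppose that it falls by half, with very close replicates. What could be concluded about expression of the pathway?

Model answer. The measurement covers one component, whereas the question covers the whole system. Components with a common source can still end up at different levels. In an operon, this may be because transcription starts or stops internally, or because some stretches of RNA last longer.

Here seven transcripts go unobserved. Tailoring and transport genes could be steady or rising, so "the pathway is repressed" might overstate the response, or have its direction wrong for some genes. Close replicates establish precision, and cannot show that the chosen gene is typical.

The student can conclude only that this transcript is lower on day three. A broader claim requires all eight genes, measured daily in both conditions alongside sunscreen per cell. Agreement should be tested through interactions involving gene and treatment, allowing for shared cultures and RNA samples. If the genes disagree, the student should report each separately and note which follow the product.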